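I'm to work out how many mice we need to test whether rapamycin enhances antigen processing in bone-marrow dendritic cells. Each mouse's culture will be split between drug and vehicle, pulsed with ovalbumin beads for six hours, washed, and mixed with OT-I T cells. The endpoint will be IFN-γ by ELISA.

Baseline variation between mice is the obvious worry, but splitting each culture handles it. What bothers me is that the treated cells must also relay the answer, and a drug that alters the relay will seem to alter everything upstream. In yeast, pheromone can brighten reporters regardless of their promoter, mimicking gene induction.

My relay is T-cell stimulation. In human B-cell lines, washed-out rapamycin can reduce responses even to ready-made peptide, despite normal-looking viability, uptake and MHC-I. If mouse cells follow suit, which needs checking, more animals would only make a false processing defect more convincing.

I'll pilot beads alongside minimal peptide at matched, subsaturating responses, prepared for a decrease. For each mouse, D will be ln(drug/vehicle) for beads minus that for peptide. For 80% power at two-sided 0.05, I'll need about 8(s/d)² + 2 mice, where s is D's standard deviation and d the effect sought. I'll assign D to processing only if bead uptake can't explain it.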